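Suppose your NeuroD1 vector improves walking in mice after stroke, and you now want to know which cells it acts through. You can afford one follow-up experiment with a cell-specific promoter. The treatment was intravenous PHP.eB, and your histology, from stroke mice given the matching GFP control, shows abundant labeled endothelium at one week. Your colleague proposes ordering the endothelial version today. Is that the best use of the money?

That choice depends on where the therapy is expressed, and you have mapped only the control. Cargo can change the pattern. After stroke, GFP alone may label vessels heavily while NeuroD1-GFP labels mainly neurons, with the same capsid and promoter.

So, before ordering, take stroke mice given the actual treatment, sample around days 3 and 7, and co-stain the cargo with cell markers. The evidence behind this warning is narrow, so let your own map rank the candidates. Check dark vessels for cargo RNA before you rule endothelium out.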